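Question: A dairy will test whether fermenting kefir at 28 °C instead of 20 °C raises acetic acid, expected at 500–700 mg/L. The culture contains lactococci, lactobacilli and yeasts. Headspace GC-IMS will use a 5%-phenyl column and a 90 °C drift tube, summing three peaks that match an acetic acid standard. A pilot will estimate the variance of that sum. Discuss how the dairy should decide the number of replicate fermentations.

Model answer: The power calculation would use a response whose identity rests solely on agreement with one reference. Such agreement does not exclude other compounds, and a poorly detected analyte may contribute nothing to the peaks bearing its name. Replication reduces random error but preserves that mistake.

This mixed culture can produce ethyl acetate, which may imitate two of the peaks, and diacetyl, which may imitate the third. Acetic acid can escape detection throughout the expected range. If warmth increases the aroma compounds, a well-powered experiment could report a rise in acid that never occurred.

The overlap is found on some instruments and not on others, so the dairy should validate its own before the pilot. It should map the three compounds and ethanol with individual standards, then measure a comparable low-yeast product with equal or greater assayed acid. Missing peaks would count against the assignment. If diacetyl overlaps, it can fit a polar column, or test 50 ppm acid with 0.1 ppm diacetyl across drift temperatures of 60–140 °C. About 120 °C may separate them, although sensitivity and ester overlap need rechecking. Replicate numbers should come from the IMS variance only if these checks succeed, and otherwise from batch variance in an independent acid assay.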